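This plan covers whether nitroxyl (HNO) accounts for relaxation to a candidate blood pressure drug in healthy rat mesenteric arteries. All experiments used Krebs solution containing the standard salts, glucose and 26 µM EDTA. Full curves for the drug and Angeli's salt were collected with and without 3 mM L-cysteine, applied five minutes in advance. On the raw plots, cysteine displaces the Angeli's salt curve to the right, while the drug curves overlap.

We will use the ordinary paired comparison and take its result at face value. Overlapping curves can mislead when the buffer lacks a metal chelator, because cysteine may then fail to inhibit even an authentic HNO donor. These baths contained EDTA throughout, and the Angeli's salt response shows that scavenging worked in the same group of arteries. No repeat is needed.

We will fit a sigmoid to each curve to obtain pEC50 and maximal relaxation, treating the rat as the experimental unit. For each agent, ΔpEC50 will be the control value minus the value with cysteine, and the fold shift will be 10^ΔpEC50. Mean ΔpEC50 and the mean change in maximum will be presented with 95% confidence intervals. Reduced potency or a depressed plateau will each qualify as inhibition.

If the fits confirm inhibition of Angeli's salt, and the drug's intervals exclude a meaningful change in both measures, we will conclude that the data argue against extracellular HNO as the mediator. The report will give the buffer composition.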